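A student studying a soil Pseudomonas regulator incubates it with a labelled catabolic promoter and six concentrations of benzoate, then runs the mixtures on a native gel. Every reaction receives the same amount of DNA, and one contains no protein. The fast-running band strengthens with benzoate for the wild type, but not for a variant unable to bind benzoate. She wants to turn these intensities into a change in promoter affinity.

Each DNA molecule ends up running free (F), travelling in a soluble complex (C), lodging in the well (W), smearing (S), or going missing (M), for example as precipitate left in the tube. Scaled to the protein-free lane's total,

F + C + W + S + M = 1.

Adding benzoate therefore gives

ΔF = −ΔC − ΔW − ΔS − ΔM.

Reading ΔF as release assumes that the last three terms vanish. Yet if benzoate prevents nonspecific precipitation, W or M falls and F rises even at constant affinity. Disabling benzoate binding removes either response, so the variant cannot tell us which term changed.

It follows that she must measure F, C, W and S separately and obtain M by subtraction. Normalizing within lanes would force M to zero. Finding ΔF ≈ −ΔC supports release, whereas ΔC ≈ 0 with falling W + M points to solubilization.

Because Kd describes dissolved partners, she should then titrate centrifuged samples by thermophoresis, adjusting salt or protein concentration if much pellets. Weakened binding requires Kd(saturating benzoate)/Kd(no ligand) to rise clearly beyond replicate uncertainty and the ratio for a nonbinding analogue.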